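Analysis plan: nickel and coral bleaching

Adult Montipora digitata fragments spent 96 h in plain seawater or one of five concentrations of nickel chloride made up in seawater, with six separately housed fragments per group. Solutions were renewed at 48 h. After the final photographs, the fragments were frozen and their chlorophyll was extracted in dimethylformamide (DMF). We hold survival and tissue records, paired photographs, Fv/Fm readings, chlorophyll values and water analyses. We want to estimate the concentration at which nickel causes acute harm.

We will fit concentration-response curves with the plain seawater group as the reference. Bleaching will be each fragment's increase in greyscale brightness, fitted with a log-logistic model, and deaths will be fitted with a binomial model. The lower of the bleaching EC50 and the LC50 will support our conclusion and will be given with its 95% interval. Chlorophyll and Fv/Fm will serve as supporting endpoints.

DMF complicates such tests when it carries a chemical into the water around living coral. It can then provoke ejection of mesenterial filaments below the usual 100 µL/L limit, even though routine endpoints look normal. Our fragments met DMF only after freezing, so it cannot have stressed them during exposure. No solvent control or change in dosing is needed.

The usual quality checks apply. Controls should have no deaths, at most one fragment with tissue loss, initial Fv/Fm of at least 0.45, and no more than 30% bleaching when scaled between the experiment's minimum and maximum. Mean measured nickel will replace nominal values if recovery is outside 80–120%.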